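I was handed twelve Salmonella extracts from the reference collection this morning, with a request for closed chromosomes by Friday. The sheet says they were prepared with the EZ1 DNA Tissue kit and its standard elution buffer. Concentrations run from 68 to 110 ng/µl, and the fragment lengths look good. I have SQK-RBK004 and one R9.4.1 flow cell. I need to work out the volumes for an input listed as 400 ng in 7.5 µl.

My first instinct is to take 3.6 to 5.9 µl, but all of that is EZ1 buffer, which reportedly hampers the rapid preparation past 2 µl. Azide is the suspect. I would rather be short of DNA, so every tube gets 2 µl plus 5.5 µl of water. That gives me 136 to 220 ng, above the roughly 125 ng that can suffice for closure, so I can leave out cleanup. Since the cap is poorly documented, I will compare several volumes against bead-cleaned DNA when I have barcodes free.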